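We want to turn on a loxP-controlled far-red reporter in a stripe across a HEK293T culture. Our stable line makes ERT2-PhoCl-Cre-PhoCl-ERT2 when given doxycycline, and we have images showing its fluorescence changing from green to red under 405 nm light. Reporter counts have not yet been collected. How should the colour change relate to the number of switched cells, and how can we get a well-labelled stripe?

Red fluorescence records photoconversion, whereas reporter switching requires active Cre in the nucleus. The first can occur without the second.

Suppose each PhoCl separates independently with probability p. Cre tethered through two sites is fully released with probability p². For an illustrative p of 0.2, only 4% is freed, against 20% with one site. Your flanked protein could therefore turn red and leave no stripe.

Removing one side restores the yield to p, but a lone ERT2 leaks badly. Two anchors must therefore sit behind the same cleavage site, which gives Cre-PhoCl-ERT2-linker-ERT2. This explanation remains unproven, and missing N-terminal Cre residues may also cause failure, so rebuild with full-length Cre and leave that end free.

Dark recombination rises with the amount of fusion and accumulates while it is present. It follows that induction should be weak and short. Try 2-10 nM doxycycline for 24 hours, wash, and illuminate promptly.

Count switched cells five to six days later, including untreated and light-only controls. Choose the dose that maximises (doxycycline plus light − untreated)/(doxycycline alone − untreated) while adequately filling the stripe.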